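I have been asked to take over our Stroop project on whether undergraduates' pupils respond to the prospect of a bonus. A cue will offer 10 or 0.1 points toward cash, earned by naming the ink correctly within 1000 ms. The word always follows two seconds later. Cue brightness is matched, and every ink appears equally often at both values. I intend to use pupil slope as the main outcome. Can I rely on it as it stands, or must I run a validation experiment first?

Yes, I can rely on it. Adults, a fixed two-second delay, matched displays and rewards that must be earned are just the conditions in which the larger reward steepens dilation. I should expect a moderate to large effect.

The thing to protect is the payment rule. If anyone simplifies it to random payouts, the effect will shrink to little or nothing.

My script needs to align trials to the word, make a 10-point and a 0.1-point average for every student, fit a line to each between −700 and +300 ms, and test the paired slopes. Refitting those same recordings up to 0 ms will show whether the difference precedes the word, and takes no extra testing.

I won't be troubled when pre-target size, baselined before the cue, comes out alike in both conditions, because it misses this effect. Size in the first 50 ms after onset, baselined to the last 500 ms before it, does detect it, so I needn't claim that rate is uniquely sensitive.

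I'll book participants and keep slope primary.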